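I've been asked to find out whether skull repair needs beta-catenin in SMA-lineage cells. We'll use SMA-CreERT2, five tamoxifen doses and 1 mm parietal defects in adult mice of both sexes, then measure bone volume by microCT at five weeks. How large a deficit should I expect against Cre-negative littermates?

I'll be altering some contributors and measuring the output of all of them. Whatever doesn't share a change masks it in the total. I remember this from progranulin-related dementia, where the mature form of an enzyme dwindles, an immature form builds up, and an antibody that sees both reports little difference.

My masking material is old bone, plus whatever unrecombined cells build. So I expect a small deficit at most, which I could misread as a dispensable gene.

About 60% of new bone in these defects forms on the dural surface, which this driver barely targets. Halving the rest would remove just 20%. I'll map recombination in injured reporters on our tamoxifen schedule, then trace outer, leading-edge and dural new bone separately on central sagittal sections. My primary test will compare genotypes at the labelled sites.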